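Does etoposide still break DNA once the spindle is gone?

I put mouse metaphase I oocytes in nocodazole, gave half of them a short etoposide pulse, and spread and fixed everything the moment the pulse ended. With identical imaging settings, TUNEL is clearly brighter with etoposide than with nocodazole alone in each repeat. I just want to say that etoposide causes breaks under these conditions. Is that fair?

Yes, that is a fair reading.

TUNEL becomes misleading with nocodazole when damaged oocytes are left to recover without microtubules. During that period the bivalents lose their organisation, and the signal can drop even though the damage remains, probably because the enzyme has poorer access. The drop is then easily mistaken for repair.

You fixed yours as soon as the pulse ended, so there was no recovery period in which this could develop. TUNEL still rises immediately after damage in nocodazole, and the drug alone leaves undamaged chromosomes structurally normal, which makes your baseline suitable too.

Analyse it in the normal way. Outline the chromosomes using the DNA stain, measure background-subtracted TUNEL intensity for each oocyte, and average by group within each repeat. Subtract the nocodazole-only mean from the etoposide-plus-nocodazole mean, then report that difference with its uncertainty across repeats. You can write that etoposide induces TUNEL-detectable breaks in the presence of nocodazole, and you need no second assay for that claim.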